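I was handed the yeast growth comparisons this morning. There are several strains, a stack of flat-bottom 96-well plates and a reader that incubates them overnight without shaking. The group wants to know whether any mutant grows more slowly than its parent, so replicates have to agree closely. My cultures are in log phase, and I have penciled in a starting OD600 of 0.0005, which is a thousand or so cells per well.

I was expecting tight overlay from 3% counting error, but that ignores where the cells end up. They will sink and build isolated microcolonies, and the reader sees only part of each floor, so matching wells can give mismatched curves. I need an unbroken lawn. I'll start near OD600 0.01, by the spectrophotometer, in 200 µL. Since that figure may not transfer to our reader, I'll bracket it with several densities, four wells apiece, and take the thinnest whose curves coincide and whose floors look evenly covered tomorrow.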